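When a stain fades, has the protein gone? For HIV-1 capsids entering the nucleus, it need not have. They acquire a layer of the cell's own CPSF6 protein, which excludes antibodies, and suitable unmasking brings the signal back. More generally, a target that changes location can change its accessibility, so that a journey looks like a disappearance.

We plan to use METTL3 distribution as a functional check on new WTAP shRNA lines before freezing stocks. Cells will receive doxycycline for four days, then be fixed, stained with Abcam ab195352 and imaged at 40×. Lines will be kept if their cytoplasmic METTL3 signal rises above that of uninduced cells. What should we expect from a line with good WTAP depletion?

The test follows a moving target with one antibody, so it requires the binding site to stay available at the destination. For the capsid, the blind compartment is the nucleus. For METTL3 stained with this antibody, it happens to be the cytoplasm. Expect little or no rise, perhaps with dimmer nuclei, and therefore the rejection of good lines.

Although ab195352 passes knockdown validation and recognizes both pools on westerns, it largely misses cytoplasmic METTL3 in immunofluorescence. Partners or folding may explain this, but the capsid's remedy of unmasking has no established equivalent here. Revise the check:

1. Replace the primary with Proteintech 15073-1-AP, and optimize its dilution against METTL3-depleted cells.
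2. Fractionate induced and uninduced cultures, and blot for METTL3 and compartment markers. Staining should change in the same direction.
3. If feasible, confirm the shift by staining tagged METTL3 under the same fixation.
4. Reject no line until the stain has detected a confirmed cytoplasmic increase.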